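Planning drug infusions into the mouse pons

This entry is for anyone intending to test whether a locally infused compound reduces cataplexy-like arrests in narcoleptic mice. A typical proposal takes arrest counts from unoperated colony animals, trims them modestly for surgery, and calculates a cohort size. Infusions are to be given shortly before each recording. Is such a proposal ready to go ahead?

1. Hold off on the full cohort. Unlike intraperitoneal saline, pontine cannulation plus vehicle can nearly abolish arrests, for unknown reasons, so a modest trim may fall far short.

2. Record four to six reliably arresting mice preoperatively, after recovery, and after vehicle, ideally twice each. This shows where any loss appears.

3. Base numbers on the vehicle rate, and compare treatments within implanted mice, because drug sessions share that procedure.

4. Proceed if arrests remain frequent and stable. If they stay near zero, little is left to suppress, so change route.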